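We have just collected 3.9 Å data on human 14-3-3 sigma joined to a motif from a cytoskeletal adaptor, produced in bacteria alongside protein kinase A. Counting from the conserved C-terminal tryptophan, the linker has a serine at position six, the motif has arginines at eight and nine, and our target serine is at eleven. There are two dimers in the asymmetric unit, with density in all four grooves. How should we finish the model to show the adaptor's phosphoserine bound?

Count residues from the tryptophan to the pocket before naming the phosphoserine. Serine six resembles a kinase site when read backwards and could bind in reverse, which copying a standard complex would conceal. How often this happens is unknown, so eleven remains a reasonable first hypothesis.

Calculate peptide-free maps and find every nearby tryptophan anchor, including those of symmetry mates. Measure between its alpha carbon and the bound residue's. At roughly 3.5 Å per residue, six reaches at most 21 Å and eleven about 38 Å. A gap well above 21 Å excludes six for that anchor, whereas a shorter gap permits either.

Now trace the connection and note where it enters the groove. Continuous density holding only about six residues points to the linker. Build both candidates in both directions wherever feasible, refine identically, and compare omit density, geometry and bulky side chains in each groove.

Mass spectrometry locates phosphates but cannot show which is bound. Changing serine six to alanine and re-examining the density is stronger. If the models tie, deposit only backbone and phosphate, and report the ambiguity.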